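When you use wire myography to test whether lipase inhibition enhances relaxation to 2-arachidonoylglycerol (2-AG), the inhibitor itself may relax the vessel. In phenylephrine-contracted rat mesenteric arteries, this may happen above 300 nM JZL184 or 30 nM methylarachidonoyl fluorophosphonate (MAFP), although the effect's size and threshold are not established and its cause is unknown. Borrowing the usual 1–10 µM from cell work therefore risks a loss of tone that mimics potentiation or leaves too little contraction to measure against.

Low concentrations are enough. In these arteries from female rats, with cyclooxygenase and nitric oxide synthase blocked, both 300 nM JZL184 and 30 nM MAFP enhance relaxation to 2-AG and its isomer 1-AG, but not to anandamide. The enhancement comes from protecting 2-AG against rapid breakdown, probably by monoacylglycerol lipase. With MAFP present, 3 µM capsazepine or pretreatment with 10 µM capsaicin (30 minutes, then washout) almost abolishes relaxation to 2-AG, so either can confirm that your response runs through TRPV1-bearing sensory nerves.

One working protocol is to incubate with either inhibitor at its low concentration for 40 minutes, then add 2-AG cumulatively from 1 nM to 10 µM. Compare the area under the curve with that of vehicle-treated segments, and include anandamide as a specificity control.

Whichever concentration you intend to use, first give inhibitor alone to one contracted segment and matched vehicle to another. Repeat this in a few pairs, following tone through the incubation and the length of a full curve. If tone holds as well as with vehicle, the confound is absent at that concentration. If it falls further, lower the concentration and retest. Run the same check with other vessels, species, constrictors or inhibitors, or when leaving cyclooxygenase and nitric oxide synthase active.

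Micromolar inhibitor remains appropriate for preserving lipids where there is no tone to lose, such as 1 µM MAFP in tissue homogenates or 10 µM JZL184 in HEK293 cells. In HEK293 cells expressing TRPV1, 10 µM JZL184 does not detectably alter capsaicin-evoked currents, so it also suits those recordings.

For contracted arteries, start with 300 nM JZL184 or 30 nM MAFP for 40 minutes, and run an inhibitor-only control against matched vehicle.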